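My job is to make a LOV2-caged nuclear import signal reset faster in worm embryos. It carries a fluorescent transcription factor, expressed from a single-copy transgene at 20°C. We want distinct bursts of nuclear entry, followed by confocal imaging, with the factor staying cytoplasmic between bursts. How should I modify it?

I'd be editing one property and trusting its neighbours, though they may share structural supports. In a bacterial kinase, removing tyrosine phosphorylation sites can unexpectedly mimic phosphorylation, probably by also breaking a subunit contact.

My equivalent contact is whatever hides the import signal. Weakening it would leave factor in the nucleus, and I might wrongly blame slow export.

Recovery mutations often raise dark activity in yeast LOV2–Cre. Evidence from other labs is mixed, so I'll treat that as my starting suspicion and test it. I'll compare several fast variants with the parent, measuring nuclear-to-cytoplasmic ratios before and after blue light, and reject leaky or unresponsive ones. Then I'll time nuclear clearance in the survivors, since a fusion may keep only a little of the isolated domain's speed gain.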